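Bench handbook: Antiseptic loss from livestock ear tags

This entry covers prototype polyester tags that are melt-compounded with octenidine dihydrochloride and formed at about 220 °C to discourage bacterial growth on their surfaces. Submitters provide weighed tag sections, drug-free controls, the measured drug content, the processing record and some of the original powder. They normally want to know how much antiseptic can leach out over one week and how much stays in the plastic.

Octenidine that has been this hot can dissolve poorly in water while remaining active. A nearly blank water extract therefore cannot show that the plastic retains it.

1. Heat powder according to the processing record, because the test must suit the drug as it exists in the tag.
2. Compare heated and unheated powder in water. Evidence for the change is limited and comes from PLA-based prints.
3. Measure heated-drug solubility at 37 °C in 2 wt% Tween 20, the preferred starting medium because surfactant can reveal release that water misses.
4. Use at least 20 mL per section and no less than 3 × drug load / that solubility, so saturation cannot halt release.
5. Shake at 37 °C for a week, replacing samples with warm medium and counting withdrawn drug in the total.
6. Include water and simulated wound fluid, since Tween probably overstates loss on the animal.
7. Read at 280 nm with matched standards and drug-free controls, because the media can absorb there.
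8. Extract the spent sections. Report polymer retention only if release stays low in Tween too and the remaining drug is recovered.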